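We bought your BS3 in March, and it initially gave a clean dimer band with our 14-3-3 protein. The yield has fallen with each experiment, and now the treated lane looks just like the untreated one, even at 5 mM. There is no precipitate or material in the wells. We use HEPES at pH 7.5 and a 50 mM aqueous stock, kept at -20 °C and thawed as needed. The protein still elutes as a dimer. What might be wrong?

Your BS3 stock has most likely hydrolysed. Its reactive esters break down in water, and freezing does not adequately protect them. Your HEPES buffer is suitable.

Discard the stock. Warm the powder to room temperature before opening, dissolve just what you need, and use it immediately. Try 0.5, 1 and 2 mM for 30 minutes at room temperature, then quench with 50 mM Tris for 15 minutes. The dimer band should return.

If it doesn't, check for Tris or glycine carried over with the protein, and desalt if necessary. Otherwise, moisture has probably reached the powder and you will need a new vial. Store it desiccated at the label temperature, or choose single-use vials for occasional experiments.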